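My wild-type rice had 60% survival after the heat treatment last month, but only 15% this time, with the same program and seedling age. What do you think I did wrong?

Possibly nothing. Around 60% survival is on the steep part of the response, where a degree or so can produce a drop this large. My best bet is that the plants got hotter or drier despite the same program, through a different shelf position, cabinet load, water level or humidity. If you heat young hydroponic seedlings for days near 42°C, drier air can kill more despite cooling the leaves, because shoots lose water faster than even submerged roots supply it. In brief shocks or older plants, cooling may matter more. Compare the logs if you have them, then rerun at a fixed humidity, with a temperature and humidity logger at leaf height and a probe in the solution or soil.

Next I'd suspect the seedlings. The same age can mean a different leaf stage or vigour, especially with another seed lot, and a warmer nursery last month could have acclimated them. Time of day also affects tolerance, so match both leaf stage and starting hour. Finally, check whether they dried out, recovered under brighter light or were scored earlier, as apparently dead rice can regrow over 10 to 14 days.

The pattern of deaths is your quickest clue. Patches by position suggest uneven heat or drying, while weak unheated controls point to the plants. With only 10 to 20 seedlings, chance could explain part of the gap too.

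Next time, try three durations bracketing your usual one, with at least 30 seedlings each. Put wild type in every tray and compare genotypes only within a run.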